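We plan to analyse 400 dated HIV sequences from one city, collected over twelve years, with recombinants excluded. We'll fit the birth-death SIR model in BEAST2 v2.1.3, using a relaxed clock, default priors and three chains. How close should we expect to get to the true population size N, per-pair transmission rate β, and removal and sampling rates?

Recombination is the usual worry with HIV trees, but you are excluding recombinants. I'd look instead at your wish for two numbers that act mostly through their product. Data can constrain a product while allowing large, opposite errors in its factors. Here early epidemic growth depends on βN, so many people transmitting slowly resemble a few transmitting quickly.

That doesn't tell us which way a fit will err. Your version with default priors, however, can put N about five times too high and β about ten times too low, even when chains converge. Nobody knows why. You would then describe a much larger, more weakly connected population than exists. Removal and sampling rates tend to come out well.

Other labs' results are mixed, so check this for your design. Keep BEAST2 for removal and sampling, and re-estimate N and β by approximate Bayesian computation with a tree-shape kernel, which scores how closely simulated trees resemble yours. It tends to recover those two better, though it does worse on the other rates. Average about ten trees per proposal, each pruned to 400 tips, for about 10,000 steps. Then run both pipelines on simulated alignments like yours to measure their errors.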